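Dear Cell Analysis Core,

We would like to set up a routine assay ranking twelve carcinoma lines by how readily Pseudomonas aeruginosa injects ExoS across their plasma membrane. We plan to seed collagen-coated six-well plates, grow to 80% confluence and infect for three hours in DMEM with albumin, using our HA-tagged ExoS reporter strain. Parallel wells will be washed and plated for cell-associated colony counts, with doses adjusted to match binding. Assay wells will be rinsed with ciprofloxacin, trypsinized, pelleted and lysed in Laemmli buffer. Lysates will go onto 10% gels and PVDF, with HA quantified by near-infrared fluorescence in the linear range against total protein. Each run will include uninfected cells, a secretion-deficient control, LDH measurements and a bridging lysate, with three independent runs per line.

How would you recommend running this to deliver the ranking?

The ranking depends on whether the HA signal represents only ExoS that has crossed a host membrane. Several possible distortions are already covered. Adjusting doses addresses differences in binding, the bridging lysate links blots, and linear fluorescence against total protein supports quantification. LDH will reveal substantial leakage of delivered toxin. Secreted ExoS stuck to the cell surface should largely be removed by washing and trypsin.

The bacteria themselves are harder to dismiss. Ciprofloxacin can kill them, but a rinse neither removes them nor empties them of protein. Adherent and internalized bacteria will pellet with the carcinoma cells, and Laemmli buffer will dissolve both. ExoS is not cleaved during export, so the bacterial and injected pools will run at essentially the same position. The plan assumes that matched counts mean equivalent bacteria sitting on the surface of every line. That seems safe because Pseudomonas is known as an extracellular pathogen, so internalized organisms look like trivial carryover. But what if the lines engulf different shares? Colony counts add the two populations together, and ExoS held or secreted by internal bacteria escapes trypsin without having been injected across the plasma membrane.

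Reasoning cannot say how large that effect is. It has been found experimentally with this organism that carcinoma lines with equal binding can differ about fivefold in uptake, with the ExoS band following. The evidence is limited and correlative, but the risk is a ranking that largely reflects internalization.

The recommendation is to run the assay with two changes. First, infect parallel chamber slides with the same medium and doses, sampling at three hours and once before cells round up. Label external bacteria with a surface antibody, then fix, permeabilize and label all bacteria in a second colour, scoring about 150 cells per line across the three runs. Second, extract assay cells in cold 0.1% Triton X-100 and pellet the bacteria, which removes their stores but not ExoS secreted from within. Compare injection only where uptake is similar or negligible. Where HA follows internal counts, report greater cell-associated ExoS accompanying greater internalization.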